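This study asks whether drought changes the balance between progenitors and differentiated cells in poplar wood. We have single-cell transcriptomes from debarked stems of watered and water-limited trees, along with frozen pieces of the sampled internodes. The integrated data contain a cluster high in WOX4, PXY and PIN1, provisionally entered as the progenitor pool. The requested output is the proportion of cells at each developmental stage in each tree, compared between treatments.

Counting will wait until the mature cell types are identified. Debarking strips away most initials, and differentiating rays express these three genes, so a change in ray abundance could be reported as a change in progenitors. Staining near the cambium would not settle this, because rays extend there.

**References.** From the frozen internodes, we will laser-capture and sequence fibers in transverse sections, pitted vessels in tangential sections, and rays at the center of tangential sections, where they do not overlap fibers. Each type will have three replicates of about 1.6 square millimeters, cryosectioned at 16 micrometers. Ray collection will be allotted six times as long.

**Identity.** This decision governs every later estimate. A cluster will receive a reference's name only if transcriptome-wide correlation and the number of shared upregulated genes (adjusted P below 0.05, at least twofold) both favor it.

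**Biological checks.** Rays should show photosynthesis genes and moderate monolignol expression, vessels should show expansins, and fibers should show strong monolignol and secondary-wall programs. Scarce ANT and PEAR1 will be taken to suggest that initials and phloem went unsampled.

**Direction.** We will trace endpoint genes back through the unassigned clusters, seeking ray and fusiform origins separately even if the UMAP looks continuous. We will check for meristem expression at the origins, rising wall expression toward vessels and fibers, and agreement with serial tangential sections. HD-ZIP III will be secondary evidence.

**Fallback.** Should capture fail, photosynthesis expression plus in situ signal following rays in tangential view will make the provisional pool a putative ray endpoint. Ambiguous clusters will remain unstaged.

**Comparison.** We will then compare stage proportions within each lineage, with trees as replicates. Because evidence across laboratories is mixed and mislabeling may not occur here, we will check whether the provisional and final labels give different answers. Without lineage tracing, early stages will be reported as inferred.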